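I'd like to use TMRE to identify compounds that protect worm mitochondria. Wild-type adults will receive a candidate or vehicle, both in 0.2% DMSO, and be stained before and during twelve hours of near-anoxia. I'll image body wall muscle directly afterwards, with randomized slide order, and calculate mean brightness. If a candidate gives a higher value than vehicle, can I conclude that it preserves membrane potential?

Many reviewers would ask about solvent effects, but your groups get the same DMSO concentration.

The harder problem is that the injury you hope to prevent can itself generate signal. Whenever damage and health both brighten an assay, a high score cannot distinguish rescue from harm.

Under your conditions, TMRE labels both polarized mitochondria and the mitochondrial protein aggregates that hypoxia produces, with no mutation or transgene required. A compound that increased aggregation could therefore look protective, while one that prevented it could look useless. What holds the dye in aggregates is unknown, so their brightness cannot be read as potential.

To make your claim, measure potential with the aggregate puncta excluded, and count them separately. Collect unsaturated stacks at 63×, subtract the background from unstained animals, and segment loosely enough to keep dim mitochondria. Train a spot detector on blinded annotations, check it in an aggregate reporter strain, and lock its settings. Remove each spot with a rim of about one resolution width. Normalize each worm's remaining median to same-day normoxic controls, and look for a candidate whose advantage survives exclusion and disappears with FCCP.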